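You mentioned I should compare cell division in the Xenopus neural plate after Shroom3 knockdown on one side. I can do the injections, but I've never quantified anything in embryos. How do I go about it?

Stain for phospho-histone H3 (pH3), which marks mitotic cells, and compare sides within each embryo. Inject one cell at the two-cell stage with your knockdown reagent plus fixable fluorescent dextran, and give siblings a control reagent. Fix well-targeted embryos around stage 15 in MEMFA for one to two hours, then stain for pH3, Sox3 to outline the plate, and DAPI.

Take dorsal confocal stacks and draw equal boxes either side of the midline in Fiji. With the tracer hidden, use Cell Counter to find the percentage of nuclei that are pH3 positive. Counting per area would mislead, because Shroom3 loss leaves apical surfaces larger. If yolk obscures the nuclei, use transverse sections.

Aim for ten embryos per group from each of three clutches, and compare the injected minus uninjected differences between knockdowns and controls.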